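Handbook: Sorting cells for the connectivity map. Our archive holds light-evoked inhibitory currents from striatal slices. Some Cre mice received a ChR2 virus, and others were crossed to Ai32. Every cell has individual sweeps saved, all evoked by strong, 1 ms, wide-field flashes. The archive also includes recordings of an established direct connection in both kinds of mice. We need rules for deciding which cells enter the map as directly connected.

1. Sort cells by expression route first. Reporter mice can respond later, presumably because lower expression brings axons to threshold later. A latency cutoff borrowed from viral recordings could therefore discard direct connections.
2. Measure flash onset to current onset on every sweep. Take each cell's mean as its latency and the standard deviation as its jitter. Averaged traces hide this variation.
3. Set a separate latency window for each route from the established connection, because the offset must be measured locally.
4. Start with the same tight jitter limit for both routes. A repeated delay adds no spread, since SD(L + c) = SD(L). Relaxing the limit for Ai32 could admit indirect responses.
5. Accept cells with matching latency and low jitter as probably direct. For scattered onsets or failures, plot latency against sweep number and retest at several light powers, since drift, marginal stimulation and polysynaptic recruitment are all possible.
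6. Confirm the shared limit in the reference cells, because evidence for similar jitter comes from only one pathway.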